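A premature stop interrupts the RIM15 gene of the standard yeast MLY40α. Its colonies look almost normal, but deleting MGA1 as well removes much of their wrinkling. The apparent single mutant is really double, which exaggerates MGA1's importance.

A wheat line used for mapping can also pass inspection while hiding a change. Supposedly missing a chromosome end, it keeps a fragment too small to see, so markers on that fragment are misplaced. Neither stock is quite as described.

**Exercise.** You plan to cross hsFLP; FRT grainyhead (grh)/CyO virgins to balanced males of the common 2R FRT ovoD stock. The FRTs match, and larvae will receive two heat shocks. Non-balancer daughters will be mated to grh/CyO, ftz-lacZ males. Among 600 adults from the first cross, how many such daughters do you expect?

**Solution.** Mendelian arithmetic gives 100, but takes a stock's description on trust, and unlisted changes can overturn such predictions. Like the wheat line, the ovoD stock looks sound. Like the yeast deletion, your mutation exposes its defect. The outcome has to be known rather than derived: expect essentially none, because this chromosome is lethal over grh, probably through insertion in it.

Use FRT42D grh over FRT42D ubi-GFP, keeping hsFLP and the heat shocks. Heterozygous germlines load every egg with GFP, so hand-pick negative embryos before fixation. Half should inherit ftz-lacZ, but few may stain without maternal grh. If so, validate another marker, since scoring stripeless embryos as nulls could double their count.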